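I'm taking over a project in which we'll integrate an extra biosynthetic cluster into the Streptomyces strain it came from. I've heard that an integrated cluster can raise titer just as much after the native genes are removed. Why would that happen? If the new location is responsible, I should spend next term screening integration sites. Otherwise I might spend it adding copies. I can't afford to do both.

As far as I can tell, the cause isn't known. The effect occurs in small cultures of one wild-type S. rimosus strain, with an oxytetracycline cluster from an improved producer. Position is a candidate, since integration site can change a heterologous cluster's output severalfold in S. albus. But the oxytetracycline gain could instead come from the cluster's source, from duplicating regulatory and resistance genes left at the native locus, or from integrating twice.

Nor do all labs see it. In other producers, moving the cluster just brings titer back to normal. That gives me too little reason to commit to a site screen. Yet beating the parent wouldn't justify adding copies either, because our integration changes number and context at once. I need to see what one moved copy does in our strain.

I'll clone the cluster from our own parent, which removes the question of source. I'll delete everything on that construct from the native locus, which deals with leftovers, and make sure production stops. Then I'll put the construct into the deletion strain to get R and into the parent to get D. The parent with empty vector will be E. Junction PCR and qPCR will tell me which clones have one insertion in the intended place.

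I'll ferment several independent clones of each next to the parent and compare their distributions. R − E tells me what the relocated construct gains, and D − R tells me what retaining the original adds.

If only D rises, dosage gets the credit and I'll pursue copies. If R and D rise equally, one moved copy is enough, and I'll pursue sites once sequencing excludes construct differences and leftover genes. If R is intermediate, both appear to matter and I'll follow the larger contribution.

So the site screen goes on hold, and I'll start the term by building the deletion strain.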